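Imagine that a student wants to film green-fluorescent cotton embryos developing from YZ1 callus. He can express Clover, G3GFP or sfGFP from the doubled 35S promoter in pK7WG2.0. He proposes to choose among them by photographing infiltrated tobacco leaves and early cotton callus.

**What will his photographs miss?**
They will miss a later divergence. All three look bright in those tissues, but only sfGFP and Clover remain so in four-month embryos.

**Could a generally inactive promoter explain pale G3GFP embryos?**
No, because that promoter also drives the two bright reporters. The variant itself and line-specific silencing are both unproven possibilities.

**What should he do?**
He should reserve judgment on any new variant until independent lines have differentiated, and make his film with several lines of Clover or sfGFP.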